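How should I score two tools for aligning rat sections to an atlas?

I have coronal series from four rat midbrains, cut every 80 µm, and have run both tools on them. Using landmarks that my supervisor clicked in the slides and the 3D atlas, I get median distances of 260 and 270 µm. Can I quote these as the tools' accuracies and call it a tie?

Best answer: Not yet. Both scores include your supervisor's placement error, which can be large enough to swamp either tool's. Clicking again won't reveal habitual misplacements.

Make an artificial series by reslicing and warping the atlas, saving the transforms. Run both tools unchanged, and have your supervisor mark the unregistered series blind. Report three distances separately: truly mapped clicks to atlas landmarks (annotator), tool-mapped true points to their correct positions (algorithm), and tool-mapped clicks to atlas landmarks (combined). Compare tools on the second, remembering that simulation flatters them. Label your real scores as combined.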